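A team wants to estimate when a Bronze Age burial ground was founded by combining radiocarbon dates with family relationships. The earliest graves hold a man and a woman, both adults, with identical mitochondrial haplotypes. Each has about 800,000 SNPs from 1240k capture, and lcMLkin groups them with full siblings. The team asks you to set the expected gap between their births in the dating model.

**1. Can you enter a gap of a few years?**

Not yet. Even with plentiful SNPs, lcMLkin can exaggerate k0, the fraction without shared inheritance, and make a mother and son look like siblings. The gap would then be wrong by roughly a generation. Nobody should assume a known error rate, so verify the pair routinely.

**2. How do you verify it?**

Impute each genome with GLIMPSE, then count and sum ancIBD segments above 12 cM. Mother and son share almost the entire autosomal length in few pieces, and siblings about three quarters in more. Also trace pseudo-haploid mismatch along the autosomes, broadening 1 Mb bins until noise is far below a quarter of the unrelated rate. Mother and son stay around 75% of that rate. Siblings show extended tracts at 50%, 75% and 100%.

**3. What goes into the model?**

Use the relationship both checks support. For parent and child, establish direction through other relatives before adding a generation interval. If the checks are inconclusive, run the alternative chronologies and report each.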